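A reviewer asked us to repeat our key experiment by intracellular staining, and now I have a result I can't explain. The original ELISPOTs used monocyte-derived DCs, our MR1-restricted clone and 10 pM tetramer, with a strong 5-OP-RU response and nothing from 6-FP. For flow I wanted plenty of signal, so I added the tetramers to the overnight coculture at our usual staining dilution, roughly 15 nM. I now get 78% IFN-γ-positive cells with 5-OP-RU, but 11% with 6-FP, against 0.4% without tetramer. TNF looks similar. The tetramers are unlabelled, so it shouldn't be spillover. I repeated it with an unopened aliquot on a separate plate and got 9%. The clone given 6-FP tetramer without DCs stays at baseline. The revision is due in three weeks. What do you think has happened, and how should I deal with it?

I suspect the dose: 15 nM is 1,500 times your ELISPOT concentration, and with DCs, 6-FP tetramer can stimulate at high doses despite being silent without them. The mechanism is uncertain. DCs present tetramer cargo very efficiently, so a trace agonist could suffice. Endotoxin driving IL-12/IL-18 comes second, since cytokines alone usually induce little TNF.

1. Titrate both tetramers on DCs from 0.01 pM to 15 nM, including 10 pM and no tetramer. Keep your ELISPOT conditions, adding brefeldin A after about four hours to allow presentation. I expect 6-FP to reach baseline while 5-OP-RU stays positive.
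2. Alongside, test the upper 6-FP doses with anti-MR1 (26.5), anti-IL-12/IL-18 or isotypes. MR1 blocking shows MR1 dependence without proving 6-FP is an agonist, whereas inhibition by cytokine blockade alone suggests innate stimulation.
3. Request another lot now, in case background persists at low doses.

Give the reviewer the 10 pM comparison if 6-FP is at baseline there, with the full titration, including 15 nM, as a supplement.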